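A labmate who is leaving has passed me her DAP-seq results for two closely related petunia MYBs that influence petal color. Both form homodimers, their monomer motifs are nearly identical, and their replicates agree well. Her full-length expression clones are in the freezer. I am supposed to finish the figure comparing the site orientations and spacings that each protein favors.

I should learn each protein's tight dimer motifs whole, using long-insert SELEX without constraining either half. Closely packed subunits can change one half's base preferences, so counting consensus pairs might miss one protein's leading dimeric site and make the two look alike. I'll check each matrix for enrichment against shuffled peaks, rewrite its atypical half's informative positions, and rescan. Hits should collapse if that half contributes. Drastic cases are thinly documented and paralogs can differ, so each protein gets this test before I call any tight arrangement missing.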